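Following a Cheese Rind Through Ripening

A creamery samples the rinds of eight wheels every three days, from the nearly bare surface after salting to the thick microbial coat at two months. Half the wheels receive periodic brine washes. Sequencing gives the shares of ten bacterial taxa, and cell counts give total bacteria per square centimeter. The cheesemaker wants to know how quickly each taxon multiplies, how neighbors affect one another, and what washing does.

It is tempting to fit a Lotka-Volterra model to the shares and interpret every coefficient. However, the dynamics against a reference taxon D are

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

Here p denotes shares, N total load, g growth, A interactions, and B the effect of washing u. Using shares alone fixes N at 1. Although N touches only A, wide swings harm g most. Growth estimates can lose all agreement with an absolute fit, while interactions remain fairly consistent and perturbation effects barely change.

1. Divide every count by the grand mean to obtain N, and compute its variance. This is the deciding step. Well below 1, expect reasonable agreement. Near or above 1, do not interpret relative growth rates. Far above 1, even the other coefficients are untested.
2. For K taxa, replace p with (p + ε)/(1 + Kε), starting at ε = 0.001. Form abundances x = Np.
3. Among taxa found in every sample, let D be the one with the smallest variance of Δlog p/Δt.
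4. Regress Δlog(pᵢ/p_D)/Δt on the preceding shares and washing. Then regress Δlog xᵢ/Δt on the preceding abundances and washing. Use ridge, since elastic net may discard different terms in each fit. Tune penalties for g, A and B separately, withholding whole wheels.
5. Subtract D's absolute parameters from the others, and correlate the two fits for each class.
6. Re-express washing effects by subtracting the coefficient of the taxon steadiest during washes.
7. Compare forecasts for withheld wheels with a prediction of no change. Forecasts can be good even when growth rates disagree.

Relative coefficients are differences, so weak ones may carry misleading signs, and log-ratios cannot describe true colonization or extinction. The variance guideline has thin support, drawn from gut communities, which makes step 5 essential for cheese.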